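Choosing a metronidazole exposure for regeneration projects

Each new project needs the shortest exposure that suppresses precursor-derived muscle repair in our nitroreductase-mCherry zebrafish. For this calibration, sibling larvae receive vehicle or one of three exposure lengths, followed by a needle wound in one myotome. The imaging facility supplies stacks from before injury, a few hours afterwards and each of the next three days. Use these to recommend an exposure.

The usual approach is to total the red fibres at each wound and choose the exposure giving the fewest. However, ablation can itself add red fibres, apparently because injured fibres take up mCherry released by dying precursors. An effective exposure can therefore look inadequate. Correct the counts before choosing.

1. Include wounded and unwounded myotomes from every group, imaged in 3D at constant settings. The effect needs both ablation and injury, so subtracting a vehicle or unwounded count cannot remove it.
2. Mark fibres that were red after treatment but before wounding. Their label predates the repair.
3. Follow every other red fibre through the series. Exclude those that light up within hours, only at wounds in treated larvae, and then fade. This step matters most, because these fibres need never have fused with a precursor. The size of the bias is unknown, but a few can distort a count near zero.
4. Count only fibres gaining lasting label from about one to two days as candidate repair. Set the window from vehicle larvae with similar wounds, since larger wounds heal more slowly.
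5. Check doubtful cases with time-lapse frames about ten minutes apart. True fusion shows a mononucleate cell merging with a fibre as its label spreads.
6. Count intact mononucleate precursors against vehicle to assess survival, leaving out fast-moving phagocytes laden with debris. Compare with an independent reporter, because cells that the transgene misses survive unlabelled.
7. Choose the shortest exposure that greatly reduces both precursors and newly labelled fibres at two days. Do not judge by wound appearance, since small wounds may still seem to heal normally.
8. Report the excluded fibres and phagocytes. Call uptake probable, as it is inferred from timing and conditions. It does not readily explain lasting label or label in uninjured fibres.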